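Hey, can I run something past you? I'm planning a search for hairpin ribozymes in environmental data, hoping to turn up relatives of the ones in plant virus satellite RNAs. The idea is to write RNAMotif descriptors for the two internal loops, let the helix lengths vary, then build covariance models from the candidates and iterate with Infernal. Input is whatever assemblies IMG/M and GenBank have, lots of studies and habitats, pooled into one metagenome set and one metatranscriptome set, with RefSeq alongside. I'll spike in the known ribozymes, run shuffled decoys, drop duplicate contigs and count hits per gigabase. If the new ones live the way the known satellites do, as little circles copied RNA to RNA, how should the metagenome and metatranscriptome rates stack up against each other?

You'd expect far more hits per gigabase in the metatranscriptomes. A circle copied RNA to RNA never passes through DNA, so it can turn up in an RNA library but gives a DNA library nothing to sequence. The metagenome rate should sit at or near your shuffled-decoy background, perhaps with the odd integrated copy or mislabelled dataset.

The thing I'd wonder about is that your two pools won't cover the same habitats. If the RNA set leans towards soil and the DNA set towards gut, that alone could shift the rates. But to erase the gap, the RNA set would have to miss nearly everywhere these things live, which is unlikely with so many studies pooled. And even DNA from their richest habitat would still lack them. Habitat mix will affect how high the RNA rate goes, while the DNA rate stays near the floor.

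So the expectation holds: strong enrichment in the metatranscriptomes, and next to no convincing hits in the metagenomes.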